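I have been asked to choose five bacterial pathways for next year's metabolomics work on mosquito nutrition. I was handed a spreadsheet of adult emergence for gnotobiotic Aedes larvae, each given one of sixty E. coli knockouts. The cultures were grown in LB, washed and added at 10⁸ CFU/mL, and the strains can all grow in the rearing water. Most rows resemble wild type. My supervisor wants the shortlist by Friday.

A quick shortlist could discard pathways that matter. At 10⁸ CFU/mL, a defective mutant can look entirely normal, probably because the larvae eat all those LB-grown cells. Retesting only the existing hits would never recover it. I need to rescreen all sixty from about 10³ CFU/mL, provided wild type works reliably there, so the bacteria build their biomass on the larval diet. I'll plate water and washed larvae to distinguish poor growth or colonization from poor metabolic support. The spreadsheet becomes my high-dose rescue comparison, and Friday's list must be labeled provisional.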